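How dead is a protein that we have disabled? Mouse fibroblasts immortalised with large T protein are often treated as lacking the damage regulator p53. Yet severe, sustained DNA damage can still induce its target genes, probably because enough p53 escapes restraint.

Or take the traditional mutation against one binding site for the stress signal ppGpp on bacterial RNA polymerase. Its mild effect makes the site look unimportant for surviving DNA damage, possibly because some binding survives. Both interpretations count a handicap as an absence. Now try a fly experiment.

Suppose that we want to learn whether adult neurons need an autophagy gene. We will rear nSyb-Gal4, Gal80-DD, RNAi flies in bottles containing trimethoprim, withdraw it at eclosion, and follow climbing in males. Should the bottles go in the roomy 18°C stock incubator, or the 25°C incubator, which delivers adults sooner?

Gal4, like p53, is still present, merely held down by another protein. Whatever escapes will drive RNAi during development, and we could blame the resulting damage on an adult requirement. Our analogies cannot choose the incubator, though. That takes a fact about these flies.

At 25°C, trimethoprim-stabilized Gal80-DD represses this driver only partly, and adults can emerge impaired. So choose 18°C, use 1 mM trimethoprim, allow about three weeks, and transfer new adults to plain food at 25°C. Then compare day-1 climbing with controls, and score autophagy defects in larvae and young adults. Counting emerged flies or imaging a reporter can miss the leak.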